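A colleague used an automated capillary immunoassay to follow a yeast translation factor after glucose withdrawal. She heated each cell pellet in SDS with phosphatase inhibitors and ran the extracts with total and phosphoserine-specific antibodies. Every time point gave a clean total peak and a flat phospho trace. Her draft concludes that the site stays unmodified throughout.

That conclusion is premature. Capillaries depend on extraction just as blots do, and heating cells in SDS can silence the phospho-signal while preserving the total peak, inhibitors notwithstanding. Before interpreting or enriching, she should split cultures from an early and a late time between her protocol and cold glass-bead lysis with inhibitors. She should run the bead samples without the kit's heating step and compare phospho-to-total peak ratios. A specific peak appearing only with beads would mean repeating the series that way. Evidence for this loss is limited to one site, so her own comparison must decide.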